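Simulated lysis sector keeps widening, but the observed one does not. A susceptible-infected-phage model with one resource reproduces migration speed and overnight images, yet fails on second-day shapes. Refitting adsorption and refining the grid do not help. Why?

My best bet is that your model lacks what closes the sector. Killing leaves attractant unconsumed, which can steer the flanks inward until only a narrow infection travels with the front. A single resource distorts that steering, and a single infected class gives exponential latent periods, releasing phage too early. Separate attractant from nutrient, and split infection into about 1/CV² swimming stages, where CV is the latent period's coefficient of variation. Starved cells usually yield few phage, so also make burst size and latent period depend on growth rate.

Alternatively, the real front sheds its phage, while the equations let fractions of a particle regrow. Try a one-particle cutoff or stochastic infection. Resistant cells could also be filling the edges, which would need their own population.

To choose, sample the sector's leading edges on day two. Sensitive cells with plentiful phage fit steering, missing phage suggests shedding, and growth through a cross-streak indicates resistance. If phage-free fronts also slow, check for drying. Fit to day one and test against day two.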